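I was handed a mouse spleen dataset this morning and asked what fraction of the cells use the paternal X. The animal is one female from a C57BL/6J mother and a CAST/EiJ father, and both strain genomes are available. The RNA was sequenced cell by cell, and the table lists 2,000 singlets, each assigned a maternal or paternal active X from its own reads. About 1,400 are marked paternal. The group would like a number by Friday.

Could this excess be something other than skew? That worry arises when a cell fraction is inferred from bulk allele counts, because a sample imbalanced throughout its genome can mimic skew. There I would fit two autosomes of similar size to the X and reject the sample if either folded estimate reached 0.60.

Here, though, each cell has its own assignment, so I am counting cells directly. I will divide 1,400 by 2,000 and report that about 70% of the sampled cells use the paternal X, with an ordinary binomial interval.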